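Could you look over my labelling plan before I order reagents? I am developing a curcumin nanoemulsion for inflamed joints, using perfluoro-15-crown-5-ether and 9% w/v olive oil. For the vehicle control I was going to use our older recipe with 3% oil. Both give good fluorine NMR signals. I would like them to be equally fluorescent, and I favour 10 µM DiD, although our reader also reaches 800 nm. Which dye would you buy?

The customary choice is any dye far from the drug's absorbance, but that only excludes direct absorption and resonance energy transfer. Molecules packed into the same oil layer can interfere in other ways. Expect curcumin to dim DiD, while its close homologue DiR should keep its brightness. I would buy DiR and proceed as follows.

First, make the control with 9% oil and the same cosolvent and processing as the loaded batch. Extra oil brightens DiD, so your proposed pairing could conceal the loss caused by curcumin.

Next, prepare independent batches with and without drug for every dye you consider. Resuspend each and read triplicates from neat to 1:16 in twofold water dilutions. Hold the gain constant, using 750/780 nm for DiR or 644/665 nm for DiD.

Finally, compute R = (loaded − blank)/(drug-free − blank) throughout the series. Keep the dye if R is indistinguishable from 1 given batch variation, and otherwise calibrate the formulations individually.

The preference for DiR rests on little evidence and has no established mechanism, so repeat this check whenever your recipe changes.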